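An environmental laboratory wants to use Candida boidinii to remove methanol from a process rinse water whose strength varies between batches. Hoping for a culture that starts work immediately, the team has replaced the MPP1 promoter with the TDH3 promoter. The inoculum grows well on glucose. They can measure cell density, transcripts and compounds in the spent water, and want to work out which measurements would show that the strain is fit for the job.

Growth on methanol comes from a chain of events. Mpp1 activates pathway genes, alcohol oxidase converts methanol to formaldehyde, and dihydroxyacetone synthase (DAS) and the Fld1 pathway consume it. The necessary tests follow from that chain.

Start with the activator level A, its synthesis rate s and its loss constant k:

dA/dt = s − kA

A approaches s/k regardless of its starting value. Methanol raises native synthesis sharply, whereas TDH3-driven synthesis can decrease, so a stock made on glucose gives only a temporary advantage. With one copy, expect weak targets and no methanol growth in this species. Even three may support only slow growth.

1. Because s depends on dosage, construct verified one-, two- and three-copy strains, with a native-promoter complement of the deletion as the benchmark.

2. Because the starting stock fades, measure MPP1, alcohol oxidase, DAS and FLD1 transcripts before transfer and each hour for four hours. Calculate ΔCt = Ct(gene) − Ct(ACT1). Assuming efficient amplification, expression is 2^−(ΔCt − ΔCt₀), where ΔCt₀ always belongs to the glucose-grown benchmark.

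3. Because multiplying copies does not make their promoter methanol-responsive, compare RNA after two to three hours at 0, 0.01, 0.1 and 1%. Native oxidase and DAS expression crests near 0.1%.

4. Because slow and absent growth initially look alike, culture for several days, scheduling samples from a pilot.

5. Because formaldehyde accumulates as production minus consumption, measure it alongside growth. React supernatant 1:1 with Nash reagent for 30 minutes at 30°C and read at 410 nm, diluting into a 0.04–0.2 mM standard range. A passing peak is expected, a plateau suggests imbalance, and none without growth implies little oxidation.

6. Because excess Mpp1 can also disturb the pathway, accept the smallest dosage, if any, that matches benchmark growth and clearance.

If the culture must adjust to varying methanol strength, retain the native promoter. This simple model has only limited batch evidence behind it, so repeat the comparison in the actual rinse water.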